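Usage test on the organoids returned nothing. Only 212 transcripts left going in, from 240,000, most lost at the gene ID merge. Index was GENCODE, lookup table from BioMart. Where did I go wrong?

Your transcript IDs almost certainly differ in format. GENCODE IDs carry a version suffix, a dot followed by a number, whereas BioMart's standard transcript ID column has none. If you used versioned BioMart IDs, a different release could lose matches, but rarely this many. GENCODE FASTA headers also contain several fields separated by pipes, and kallisto keeps the whole string, as does Salmon unless you index with --gencode. The empty result says nothing about your organoids yet.

Print head() of both ID columns and the mismatch should be obvious. Look at the 212 survivors too, because a formatting mismatch usually loses everything, and they may reveal a second problem. If the formats agree, check that the BioMart table has roughly as many rows as your index, since a leftover filter or truncated download would also explain it, and that you joined on transcript IDs.

The best fix is to build the lookup from the GENCODE files you indexed. In the FASTA headers, the first field is the transcript ID and the second is the gene ID, so splitting them gives an exact match. Alternatively, read the same release's GTF with rtracklayer::import() and take the unique transcript_id and gene_id pairs. You don't need to requantify. Trim the long names in your count matrix with sub("\\|.*", "", ids). For a quick rescue with the existing table, strip versions on both sides with sub("\\..*", "", ids), but check for duplicates, as older human releases include PAR_Y copies.

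Before rerunning, confirm that mean(rownames(counts) %in% tx2gene$transcript_id) is essentially 1, and make the script stop if it isn't. Import with txOut = TRUE and countsFromAbundance = "scaledTPM", then keep transcripts with at least 10 counts and 10% usage in as many samples as your smallest group. You should typically have tens of thousands left. If the test is still empty, look at replicate numbers and whether organoid line or differentiation batch belongs in the model. If you used satuRn, which can detect little with three to five per group, try diffSplice in edgeR 4.6 or later, on estimated counts divided by their bootstrap overdispersions to offset noise from ambiguous reads. The gain varies between datasets, so check that new hits shift consistently across replicates.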